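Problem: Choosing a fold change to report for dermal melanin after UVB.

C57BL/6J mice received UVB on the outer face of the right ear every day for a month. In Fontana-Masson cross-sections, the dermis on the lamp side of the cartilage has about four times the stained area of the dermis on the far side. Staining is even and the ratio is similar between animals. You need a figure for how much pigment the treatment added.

Likely explanation: The fourfold ratio may combine a gain with a loss. Repeated UVB on one face can push shaded dermal melanin below normal while the total barely changes. With equal baselines and a constant total, a ratio R means a true fold change of 2R/(1 + R), here only 1.6. That calculation cannot replace controls.

Remedy: Stain and threshold ears from matched, sham-irradiated mice alongside yours. Measure melanin-positive dermal area per millimeter of ear length on each face, keeping the epidermis separate, and average within each mouse. Call the exposed and shaded group means E and S, and the corresponding sham means E0 and S0. Report E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals. Claim a net dermal gain only if the total rises. Opposite changes with a steady total indicate an altered distribution.

If you have no shams: Report only an asymmetry between faces.

Caution: Evidence for the shaded-face decline comes from one laboratory, so check S/S0 under your own conditions.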